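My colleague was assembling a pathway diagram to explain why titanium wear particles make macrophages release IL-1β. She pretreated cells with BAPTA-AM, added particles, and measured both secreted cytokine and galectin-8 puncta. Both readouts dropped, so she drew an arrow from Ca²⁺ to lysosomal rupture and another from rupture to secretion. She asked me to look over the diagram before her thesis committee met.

Remeasure rupture with galectin-3 before keeping the first arrow. Galectin-8 recruitment can depend on Ca²⁺ escaping from the injured compartment, whereas galectin-3 recruitment persists under chelation. BAPTA-AM could thus remove the puncta and suppress secretion by another route while lysosomes break as often as before. Strong staining in vehicle does not show that the marker works in chelated cells.

Set up vehicle, BAPTA-AM and equimolar EGTA-AM, each with and without particles. EGTA binds Ca²⁺ more slowly and tends to spare brief, local signals. Use a pilot to find a particle dose and exposure that give a distinct galectin-3 response below saturation in vehicle.

Stain both galectins and a lysosomal marker together. Detect objects in each channel independently, then tally compartments with galectin-3 alone, galectin-8 alone and both.

Let D be all galectin-3-positive compartments per cell, or their fraction of all compartments if lysosome numbers differ. Calculate ΔD = mean D(particles) − mean D(no particles) for every arm, and compare arms paired by independent experiment. Present galectin-8 as its own response, including the proportion of galectin-3-positive compartments that recruit it. Merging the markers would carry the bias into the diagram.

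Then revisit the arrow. If ΔD holds or grows while galectin-8 vanishes, the data do not place Ca²⁺ upstream of rupture, and failed recruitment is the likelier explanation. A larger ΔD could reflect either more injury or weaker repair. If both markers decline, confirm protection by measuring release of preloaded dextran. Use dextran for small lesions as well, since galectin-3 leans towards late, extensive damage.

Tell the committee that this behaviour of galectin-8 is known from bacterially damaged phagosomes, that its mechanism is unknown, and that off-target chelator effects remain possible. The co-stain will show whether it extends to titanium.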